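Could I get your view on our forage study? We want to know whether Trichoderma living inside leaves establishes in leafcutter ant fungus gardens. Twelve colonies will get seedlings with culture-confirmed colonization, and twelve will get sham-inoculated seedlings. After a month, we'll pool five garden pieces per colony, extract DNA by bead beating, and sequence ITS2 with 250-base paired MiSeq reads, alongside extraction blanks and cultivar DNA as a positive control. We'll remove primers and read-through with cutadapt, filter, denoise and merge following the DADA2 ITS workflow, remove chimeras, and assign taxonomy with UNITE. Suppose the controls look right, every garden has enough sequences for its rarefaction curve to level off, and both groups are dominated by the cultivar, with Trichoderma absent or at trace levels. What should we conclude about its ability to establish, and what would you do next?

That result would show that little Trichoderma sequence reached your final table, which may not mean that little was in the gardens. Culture confirmation makes uncolonized forage an unlikely explanation, provided the ants used the leaves. Five pieces could miss a patch, but would hardly miss widespread growth in all twelve colonies. The level rarefaction curves are less reassuring, since DADA2 largely discards singletons and the curves describe only what survived processing.

The weak point is that your positive control is purified DNA from a different fungus. It never went through your garden extraction, faces no competing template, and has a different ITS2 sequence. Bead beating should open Trichoderma hyphae, and its amplicon should be short enough to merge with the usual primers, so neither step worries me much. However, Trichoderma ITS2 is GC-rich, with runs of C that can hamper amplification and lower read quality. Its reads could be underproduced and then selectively discarded by the quality filter while the cultivar's pass. I can't say that this will happen in your run, but every control would look right if it did.

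I would hold off on a conclusion and first search the unfiltered forward and reverse reads separately for Trichoderma, following any matches through filtering, denoising and merging. If they are common in treated gardens and vanish at one step, adjust that step or analyze forward reads alone for all samples. If they are scarce from the start, add a dilution series of your strain's conidia to sham garden material and carry it from extraction through to taxonomy. Good recovery of small additions would let you conclude that Trichoderma had not established above that level after a month in ant-tended gardens, while poor recovery would leave the question open.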